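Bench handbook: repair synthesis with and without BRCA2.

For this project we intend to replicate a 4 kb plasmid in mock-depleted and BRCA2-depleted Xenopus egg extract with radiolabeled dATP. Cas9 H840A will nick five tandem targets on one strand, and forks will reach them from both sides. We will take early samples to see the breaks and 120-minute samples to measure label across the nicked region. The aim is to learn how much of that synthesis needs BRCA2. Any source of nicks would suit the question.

First establish that the substrate can report repair in mock-depleted extract. In Xenopus egg extract, forks converging on five H840A targets collapse efficiently but show no detectable completion of synthesis, which would leave depletion nothing to reduce.

1. Run a one-target plasmid beside the array, each with a nuclease-dead control. One target collapses forks inefficiently but gives detectable synthesis. The amount varies widely, so plan several independent experiments.
2. Add the Cas9 complex for the last 10 minutes of the 30-minute licensing incubation, so that nicking precedes replication.
3. Estimate the collapsed fraction from undigested early samples as f = 2L/(L + C), where L and C are the linear and circular monomer signals. If the linear band overlaps the loading control, use f = 2(1 − R) for both plasmids. R is the circular monomers' share of the lane just after replication, divided by their maximum share without collapse.
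4. Purify and digest the 120-minute products. Normalize the fragment spanning the targets to a fragment Cas9 cannot nick, then to the nuclease-dead reaction.
5. Compare that value with 1 − f/2, adjusted for replication efficiency. This is the signal expected without repair, and only an excess counts. Breaks can vanish without detectable synthesis, and an inflated f creates false repair.
6. Inspect the whole lane and characterize any smears or shifted bands, because products could run outside the scored band. If neither plasmid exceeds baseline, test the extract with the substrate in step 7.
7. Prepare the alternative by alternating six tet operators with five Nb.BsmI sites on one strand, then nicking and gel-purifying the plasmid. To inhibit resealing, prebind about 36 μM Tet repressor for one hour and add 5 μM to the nucleoplasmic extract mix. Omit repressor for the no-collapse control. Collapse is nearly complete and synthesis reaches control levels, though repeats are often deleted.
8. Keep the Cas9 array only if it clearly beats baseline and matches one target in repair per collapse. Otherwise, do the BRCA2 depletion with the repressor-protected nicks.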